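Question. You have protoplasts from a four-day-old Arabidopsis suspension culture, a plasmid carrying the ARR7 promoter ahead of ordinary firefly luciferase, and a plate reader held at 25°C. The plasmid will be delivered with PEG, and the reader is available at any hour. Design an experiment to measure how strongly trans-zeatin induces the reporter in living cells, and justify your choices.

Model answer. An inducible construct will be inside the cells for some time before its trigger arrives. Such constructs are rarely completely silent, and the consequences of a slight leak grow with the wait. Bacteria carrying a transposon and a repressed but hyperactive transposase illustrate this: they can dwindle over several passages, probably because occasional premature jumps take a cumulative toll.

In this experiment, the leak is transcription without hormone, and the wait is recovery from transfection. Luciferase made during recovery probably masks what is made afterwards. A long recovery would thus give impressive counts while understating the promoter's response.

I would avoid an overnight rest, which in these cells raises background and can erase most measurable induction, although native target genes stay responsive. The suitable interval is an empirical matter, and about 6 hours is the starting point. At that time I would split each transfection into at least four mock and four treatment wells, add 200 µM D-luciferin, and read every 5 minutes. An hour later, having checked that the wells agree, I would add 1 µM trans-zeatin or mock, continue for up to 10 hours, and compare the areas under the curves.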